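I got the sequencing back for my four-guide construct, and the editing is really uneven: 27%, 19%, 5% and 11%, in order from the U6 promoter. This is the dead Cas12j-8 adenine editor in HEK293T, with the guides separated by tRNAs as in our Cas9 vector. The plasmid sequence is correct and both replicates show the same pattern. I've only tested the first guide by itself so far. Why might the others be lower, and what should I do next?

My best bet is that the guides differ in intrinsic activity. The fourth beats the third, so distance from U6 can't be the whole explanation. I'd consider these causes in order:

1. The targets differ in editability. Check for a TTN PAM and compare each adenine's position with that in your best guide. A preceding T usually helps and a preceding A hurts. Shifting the spacer is the usual fix.
2. Some guides are released or folded poorly. Cas12j guides have the repeat before the spacer, so Cas9 junctions may leave unwanted bases. Correct the junctions or use separate U6 cassettes.
3. Transcription drops along the array. Look for four or more consecutive Ts, especially in or just before guide three, and remove them or move weak guides forward.

Next, test all four singly and pooled beside the array, adding an array with guides one and three swapped. Keep editor dose and total DNA constant, and harvest triplicates at 72 hours. A guide that is weak alone needs replacing, so try two or three alternatives. One that works in the pool but struggles in the array may need a new position or its own promoter.

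If you rebuild, try a plain repeat-spacer array, since the enhanced dead editor can use three-guide arrays in HEK293T without tRNAs. Your tRNAs may be harmless and four guides may behave differently, so compare it with the pool.

If these are Sanger estimates, 5% is near background, so compare with an untreated trace. Meanwhile, pooling single-guide plasmids is the quickest workaround for an array problem.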